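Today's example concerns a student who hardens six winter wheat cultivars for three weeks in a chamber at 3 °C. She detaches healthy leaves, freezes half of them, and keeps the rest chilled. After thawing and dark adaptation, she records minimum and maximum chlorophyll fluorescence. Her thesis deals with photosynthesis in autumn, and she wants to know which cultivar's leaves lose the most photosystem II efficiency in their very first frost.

Readings like hers arise because freezing injures thylakoid membranes, which narrows the gap between minimum fluorescence, Fo, and maximum fluorescence, Fm. The signal therefore describes the leaf in the clip.

You can get into trouble when you use that leaf to forecast whether a whole wheat plant will live until spring. Newly hardened foliage does that poorly, possibly because its membranes need natural freezes before their tolerance matches the plant's. For such a forecast, you would pick uninjured field leaves in late winter.

But look at what she is asking. Her subject is the leaf's own response to a first frost, so she has exactly the right material. Leaves that had spent the winter outdoors could no longer answer her question.

She should carry on with the ordinary analysis. She calculates Fv/Fm = (Fm − Fo)/Fm, subtracts the frozen value from the chilled control value, and compares those losses among cultivars, with plants as replicates. The largest loss marks the most sensitive leaves under her conditions.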